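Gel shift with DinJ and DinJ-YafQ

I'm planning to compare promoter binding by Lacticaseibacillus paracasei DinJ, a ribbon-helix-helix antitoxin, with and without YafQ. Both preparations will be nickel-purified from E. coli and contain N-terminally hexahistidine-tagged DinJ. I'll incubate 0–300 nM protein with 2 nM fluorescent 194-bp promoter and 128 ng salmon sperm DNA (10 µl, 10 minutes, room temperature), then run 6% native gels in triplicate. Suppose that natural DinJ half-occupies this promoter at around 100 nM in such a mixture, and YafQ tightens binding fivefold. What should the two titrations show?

The protein first has to emerge from purification able to bind DNA. Ribbon-helix-helix proteins read the major groove with a beta ribbon near the N-terminus, so a tag there deserves thought. However, the tag extends from the end of the chain without replacing the recognition residues, and such flexible extensions are commonly tolerated. Affinity would have to fall severalfold to push the DinJ midpoint beyond 300 nM. A modest change is more likely, and both preparations carry the same tag.

Nickel selects for DinJ, so untagged YafQ is retained only through its partner, and some free DinJ could accompany the complex. If only half the DinJ were complexed, the apparent enhancement would fall to roughly threefold. Toxin-antitoxin pairs generally bind very tightly, however, so little YafQ should be lost during washing or dilution. A stained gel or size-exclusion profile would reveal a large excess of DinJ.

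In the tube, protein can bind either the promoter or salmon sperm DNA. The competitor is about a fiftyfold mass excess over probe, but its effect is already included in the stated 100 nM midpoint. The 2 nM probe consumes little protein even at 20 nM. Ten minutes should ordinarily suffice for binding, and modest dissociation in the gel would mainly smear the shifted band, so occupancy is best measured from loss of free probe.

Both titrations should therefore show a concentration-dependent shift, with half the probe bound near 100 nM for DinJ and near 20 nM for DinJ-YafQ, expressed on the same DinJ basis. Simple binding would give roughly 75% and 94% occupancy at 300 nM, while cooperativity would steepen the curves and bring both closer to saturation. The larger DinJ-YafQ complex will probably migrate more slowly. Several points between 5 and 50 nM will help resolve the roughly fivefold difference.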